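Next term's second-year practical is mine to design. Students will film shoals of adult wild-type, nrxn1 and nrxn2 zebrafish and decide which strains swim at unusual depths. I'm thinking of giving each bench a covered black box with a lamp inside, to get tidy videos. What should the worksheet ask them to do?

Boxes alone could mislead the class. Enclosure brings out nrxn1 surface-dwelling but shrinks or erases nrxn2 bottom-dwelling, while wild types look unchanged and raise no suspicion. If shelter eases anxiety, that would account for the nrxn2 fish rising. Students need to see every strain both boxed and uncovered, with identical tank and water depth. They'll score top, middle and bottom thirds, pool about four shoals per strain per setting, and compare each mutant's gap from wild type across settings. I'll have half the benches start boxed and half start uncovered, then swap.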